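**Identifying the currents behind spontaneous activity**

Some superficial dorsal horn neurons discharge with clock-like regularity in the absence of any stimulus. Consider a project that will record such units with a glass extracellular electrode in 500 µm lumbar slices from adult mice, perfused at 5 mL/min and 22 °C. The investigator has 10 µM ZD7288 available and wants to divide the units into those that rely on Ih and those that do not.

A neuron can be called resistant to a blocker only once the target current is blocked. In this preparation, ZD7288 at 10 µM can take well over an hour to eliminate most of Ih. The familiar 10–20 minute application thus tests neurons that retain some of the current, and their continued firing does not demonstrate independence. Slow passage through tissue and slow access to a site within the cell are both possible reasons for the lag.

**Isolate intrinsic firing.** Perfuse 5 µM NBQX and 20 µM picrotoxin for 30 minutes. This inhibits most irregular units and leaves most regular ones active. The final five minutes supply the control rate.

**Allow 90 minutes for block.** Add ZD7288 without withdrawing the synaptic blockers, and obtain the test rate from the final five minutes.

**Classify each unit.** Inhibition means a test rate no greater than 20% of control, so a unit starting at 6 Hz must fall to 1.2 Hz or below. About three in four units that withstand synaptic blockade can be expected to qualify. Use spontaneous activity alone, as the drug can enhance evoked firing, including responses to current pulses.

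**Control for elapsed time.** Make vehicle recordings of identical duration to reveal rundown. Because these cannot exclude off-target effects, describe silencing as support for Ih dependence, and avoid claiming proof.

**Set the timing for the rig.** Voltage-clamp a few neurons at the usual depth, temperature and flow, some in drug and some in vehicle. From −62 mV, deliver 1.5-second steps to −132 mV at five-minute intervals. Ih is the steady-state current less the instantaneous current. Select a time at which block is almost complete and the vehicle current remains stable. Thinner slices and warmer baths need this measurement too before any time is cut. For the conditions described here, use the full 90 minutes.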